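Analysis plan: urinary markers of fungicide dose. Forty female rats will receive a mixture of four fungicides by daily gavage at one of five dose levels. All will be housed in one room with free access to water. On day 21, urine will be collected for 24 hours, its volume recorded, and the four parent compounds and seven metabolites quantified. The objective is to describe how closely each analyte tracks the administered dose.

Full-day urine from uniformly housed rats probably contains little dilution noise, while recorded volumes carry collection error. Converting to amount excreted (concentration × volume) can therefore weaken most of a panel's dose relationships. Even polar metabolites may gain only a few hundredths in R², or lose, so we will not assume their scatter reflects dilution.

Concentration will be the primary measure. Because the evidence is limited, we will fit both measures for each analyte and bootstrap rats within dose groups, adopting amount only where the interval for the R² difference shows a convincing gain.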